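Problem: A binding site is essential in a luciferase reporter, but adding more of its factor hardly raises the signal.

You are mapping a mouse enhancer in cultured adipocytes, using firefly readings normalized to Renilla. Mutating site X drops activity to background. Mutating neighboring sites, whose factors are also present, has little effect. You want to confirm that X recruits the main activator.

Possible cause: The factor may simply be saturating, but X could also be shielding the enhancer from a repressor. That repressor's site would seem dispensable, or mildly activating, whenever X is intact.

What to do:

1. Choose a quiet neighboring site, Y, favoring one whose factor represses other genes.
2. Mutate Y in the already inactive X mutant. This is the deciding construct, so withhold both assignments until it is measured.
3. Transfect the wild type, both singles and the double side by side, with replicates, and normalize to Renilla.
4. Find the change caused by mutating Y, first with X intact and then with X mutated.

Interpretation: Little change or a small drop with X intact, followed by a clear rise without X, indicates that X counters repression through Y. It may activate too. A rise in both backgrounds suggests ordinary repression. Absence of rescue leaves X a possible activator without excluding other repressors.

Cautions: Silencing the X factor with siRNA should lower luciferase under either explanation, so it cannot substitute. Check that neither mutation hits an overlapping site, and identify the bound proteins separately.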